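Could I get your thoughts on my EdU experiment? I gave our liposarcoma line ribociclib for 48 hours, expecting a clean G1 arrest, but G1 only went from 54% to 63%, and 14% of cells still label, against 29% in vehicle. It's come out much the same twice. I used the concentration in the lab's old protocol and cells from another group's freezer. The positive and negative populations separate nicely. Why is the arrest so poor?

My best bet is too little active ribociclib, since labelling has reproducibly halved and your staining sounds fine. The inherited dose and the borrowed cells are both untested, though.

- The dose may be low or the stock poor. Ribociclib is less potent than palbociclib, and a firm arrest often takes 1 µM or more. Make fresh stock, allowing for the salt form.
- The cells may be partly resistant, mixed or misidentified. Well-differentiated and dedifferentiated liposarcomas usually have amplified CDK4 and intact RB, whereas pleomorphic ones often lose RB. Ask about subtype and previous drug exposure, and get STR and mycoplasma tests.
- The cells may arrest and then escape through CDK2, which a single 48-hour reading would miss.

To separate these, treat subconfluent cells with vehicle, 0.1, 0.3, 1 and 3 µM, and give a one-hour EdU pulse at 24 and 48 hours. Include MCF7 as a sensitive control, and stain for total and phospho-RB alongside.

If higher doses bring labelling down to a few percent, you've fixed it. If MCF7 also fails, blame the drug. Low labelling at 24 hours that rebounds suggests adaptation, so use the earlier time point. A plateau in your line alone suggests resistance, particularly if the EdU-positive cells lack RB, and then I'd start again from an authenticated early vial.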